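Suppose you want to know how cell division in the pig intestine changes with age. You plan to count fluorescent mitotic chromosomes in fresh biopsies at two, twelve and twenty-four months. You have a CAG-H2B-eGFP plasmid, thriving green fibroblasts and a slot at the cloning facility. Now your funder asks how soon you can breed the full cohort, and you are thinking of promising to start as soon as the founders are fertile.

Build that cohort on a heterozygous ACTB knock-in, and expand only after founders and a first set of offspring have walked normally well beyond five months.

Why abandon your plasmid? With CAG driving this histone fusion, apparently normal piglets can develop tremor, ataxia and axonal degeneration at three to five months. You could collect your first time point and lose the animals before the second. Overexpression is our best explanation, although it is unproven and we know no safe limit.

So use Cas9 and a promoterless donor with roughly 1 kb arms to place an internal ribosome entry site and porcine H2B-eGFP in the 3′ untranslated region. Leave actin's coding sequence, stop codon and polyadenylation signal alone. Sort the cells, verify both junctions and the wild-type allele, and clone from uniform colonies without chasing brightness. You give up about half the light, still see chromosomes clearly, and can raise healthy breeders.

Tell your funder to allow for that observation period and for wild-type matings, which yield about one carrier per two piglets.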